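To measure how much of the protein LC3B has been attached to lipid, biochemists look for a faster band on a gel. Unfortunately, purified reactions also make a soluble intermediate that can run in the same place, so the band overstates attachment. The general difficulty is that distance travelled tells you little about how something was made.

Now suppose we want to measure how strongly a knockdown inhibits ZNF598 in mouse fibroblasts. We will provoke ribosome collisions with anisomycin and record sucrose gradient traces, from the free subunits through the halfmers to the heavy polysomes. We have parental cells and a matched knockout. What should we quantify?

You may fancy the halfmers, since splitting can leave a spare 40S on the message. They are our fast band. In human neuroblastoma cells, anisomycin produces them even when ZNF598 is deleted, and queued initiation complexes may be our soluble intermediate, though that is unproven. I suspect mouse cells do likewise, which would make a good knockdown look poor.

With LC3B, you spin down the membranes to separate the two forms. Here we change the readout. In the human cells, losing ZNF598 suppresses the flow of polysomes into both 60S and 80S. So profile parental, knockdown and knockout fibroblasts with and without drug, starting near 500 nM. Check whether knockout halfmers persist, and list them separately. Then score the knockdown's changes in polysomes, 60S and 80S between those of the two controls, wherever the controls clearly differ.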